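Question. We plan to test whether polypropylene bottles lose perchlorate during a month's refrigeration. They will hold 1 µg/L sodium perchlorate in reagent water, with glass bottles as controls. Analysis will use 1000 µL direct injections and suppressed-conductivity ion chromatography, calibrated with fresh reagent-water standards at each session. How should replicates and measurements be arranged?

Model answer. Instrument drift over the month is the obvious concern, but fresh calibration at each session covers it.

A large load of a trace analyte also raises the possibility that accompanying material will spoil detection, much as impure blood-culture DNA disables sequencing pores, probably through contaminant carryover. That requires something extra in the sample. In tap water, major anions supply it: their peak tails beneath perchlorate, which can read 30–50% low near 1 µg/L. Larger injections and lower concentrations worsen this, so an apparent pass may be an exceedance. Laboratories' findings vary, and anyone analysing tap water should check recovery.

These bottles, however, contain the same water as the standards, with no bulk anions to create that tail. Use the ordinary calibration. Prepare, for example, three bottles of each material per time point, measure weekly from day zero in random order, and compare the trends, treating each bottle as one replicate.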